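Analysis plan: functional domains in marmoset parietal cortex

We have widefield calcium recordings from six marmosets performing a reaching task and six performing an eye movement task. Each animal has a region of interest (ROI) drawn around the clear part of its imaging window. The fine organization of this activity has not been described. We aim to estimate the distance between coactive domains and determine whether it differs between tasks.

The primary analysis will test whether each group's fitted wavelength differs from that produced by its ROIs alone. A wavelet search always selects a wavelength, and the edges of a broadly correlated region can yield plausible, repeatable values without any domains.

1. We will filter broadly, passing 0.05–3.2 mm, because narrow filters can create periodicity. We will inspect maps for repeating patches and plot correlation against distance, looking for a dip and rebound.

2. We will fit Morlet wavelets to maps from a grid of seeds, using k = 7, 24 orientations and 0.005 mm steps over a range bracketing the expected spacing. The best local wavelengths will be averaged within each animal.

3. We will fill each animal's own ROI with a constant correlation and fit it identically. If processing removes the mean, this null will instead be a smooth, nonperiodic decay with matched noise.

4. Within each task, we will compare real and null wavelengths by a paired test across animals. Both values and the confidence interval of their difference will be reported.

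5. If a group is doubtful, we will apply its ROIs to clearly modular maps. Recovering the original spacing will show that these windows can reveal comparable domains.

6. We will interpret a task difference as spacing only if both groups show repeating patches and depart from their nulls. Otherwise, we will state that spacing could not be established in the failing group, however significant the task difference.

A match to the null will not be taken as proof that domains are absent, since they could be masked or share its wavelength. We would follow up with two-photon imaging of cell pairs under 100 µm and 300–400 µm apart, where high correlations at both distances would indicate widespread coactivation. Conclusions will cover task activity only.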